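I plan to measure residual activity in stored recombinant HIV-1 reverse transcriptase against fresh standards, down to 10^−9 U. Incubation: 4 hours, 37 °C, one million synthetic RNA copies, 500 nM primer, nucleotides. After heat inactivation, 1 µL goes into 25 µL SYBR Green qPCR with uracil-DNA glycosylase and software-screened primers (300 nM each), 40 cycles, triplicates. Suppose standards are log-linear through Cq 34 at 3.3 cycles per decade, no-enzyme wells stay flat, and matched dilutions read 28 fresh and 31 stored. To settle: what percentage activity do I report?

I'll follow the signal from enzyme to cDNA to fluorescence. First the enzyme is diluted, and at these concentrations some could stick to the tubes. To invent a three-cycle gap, though, the stored sample would have to lose about eight times as large a factor to handling as the fresh one. That is unlikely with matched buffers and dilutions, and serious concentration-dependent losses would bend the standard curve.

Next the surviving enzyme copies RNA. Could it exhaust the million templates in four hours? Cq 28 suggests very roughly a thousand cDNA copies in the transferred microlitre, comfortably below that ceiling for an ordinary reaction volume, and the 3.3-cycle slope shows that product remains proportional to enzyme. Heating stops synthesis, and most of the cDNA stays behind in the tube, but the same fraction stays behind for every sample. The glycosylase removes uracil-containing DNA carryover while sparing cDNA made with ordinary dTTP.

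Finally SYBR Green reports any duplex, so I wonder whether primer dimers, helped by carried-over primer, could pass for scarce cDNA. To distort the stored reading, they would need to appear near cycle 31. Yet the no-enzyme wells contain the same primers and RNA and stay flat through 40 cycles, which also argues against contaminating DNA or the PCR polymerase copying RNA. An enzyme-dependent side product could escape that control, and a melt curve would reveal it, but the well-behaved standards extending three cycles beyond my weaker sample give me little reason to expect one.

Both readings therefore sit within the demonstrated range. The stored-to-fresh ratio is 10^(−3/3.3), or 0.123, so I would report about 12% residual activity relative to fresh enzyme under these assay conditions, roughly an eightfold loss.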